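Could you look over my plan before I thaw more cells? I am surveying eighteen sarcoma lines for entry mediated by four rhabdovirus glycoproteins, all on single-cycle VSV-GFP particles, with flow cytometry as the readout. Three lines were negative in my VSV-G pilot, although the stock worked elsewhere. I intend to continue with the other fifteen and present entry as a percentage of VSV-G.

Those three lines have been offered only one envelope. They may block VSV-G entry yet admit another glycoprotein efficiently, so run all eighteen against everything. Retain a line whenever any envelope, including a test one, repeatedly beats dose-matched envelope-free particles, because that shows the core functions there. If nothing does, mark it unresolved.

Skip the percentages, which swell wherever VSV-G enters badly. Instead, compare each stock's background-corrected titre with its titre on one fixed susceptible line, and display VSV-G beside the other four.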